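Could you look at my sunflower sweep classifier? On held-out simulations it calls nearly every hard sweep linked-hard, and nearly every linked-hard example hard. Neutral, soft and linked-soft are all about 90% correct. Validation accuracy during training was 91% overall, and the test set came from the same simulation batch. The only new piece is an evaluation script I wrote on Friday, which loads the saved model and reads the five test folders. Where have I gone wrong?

Your evaluation script almost certainly has the hard and linked-hard labels swapped. I haven't seen the code, but a clean swap after 91% validation accuracy points to class order, so you shouldn't need to retrain.

1. Print the class-to-index mapping from training and compare it with Friday's. Look for a handwritten list, alphabetical sorting, or os.listdir or glob, which don't guarantee order.
2. If they match, check the confusion matrix's axis labels.
3. Run the validation examples through the new script. If they score 91%, the two test folders were probably misnamed, so check their simulation commands. Hard sweeps belong in the central subwindow.

Once it's fixed, save the mapping alongside the model and have both scripts load it.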